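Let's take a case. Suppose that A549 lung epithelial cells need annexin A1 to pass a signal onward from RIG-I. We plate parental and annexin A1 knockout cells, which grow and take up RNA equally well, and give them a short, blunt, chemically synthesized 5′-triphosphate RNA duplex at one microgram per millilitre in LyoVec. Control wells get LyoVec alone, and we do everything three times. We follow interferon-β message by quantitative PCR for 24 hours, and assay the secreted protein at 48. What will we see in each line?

Let's follow a parental cell. Over the first few hours it takes up lipid complexes, and some RNA escapes into the cytosol. RIG-I recognizes the blunt triphosphate end and signals through MAVS and TBK1 to IRF3, which turns on interferon-β. A knockout cell receives the same RNA, but by our premise the signal stalls downstream of recognition.

Could the cell detect this RNA another way and bypass the block? MDA5 prefers long duplexes, while TLR3 and PKR respond poorly to very short ones. Chemical synthesis also avoids the longer double-stranded by-products of in vitro transcription. Another sensor would have to rival RIG-I to hide the difference, which is unlikely with this ligand. General toxicity is similarly unlikely to dominate at this ordinary dose, and our LyoVec wells check the carrier. Some late death may follow RIG-I signalling itself.

Is the response still there when we measure it? The message may be falling by 24 hours, but our time course covers its rise. Secreted protein accumulates in the medium, so it should remain measurable at 48 hours even after transcription subsides.

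We should therefore see interferon-β message rise in parental cells within hours, peaking at roughly 6 to 24 hours, with protein in the medium at 48. Knockout cells should show much less of both, approaching background if the requirement for annexin A1 is absolute. Both lines should stay near baseline with LyoVec alone.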